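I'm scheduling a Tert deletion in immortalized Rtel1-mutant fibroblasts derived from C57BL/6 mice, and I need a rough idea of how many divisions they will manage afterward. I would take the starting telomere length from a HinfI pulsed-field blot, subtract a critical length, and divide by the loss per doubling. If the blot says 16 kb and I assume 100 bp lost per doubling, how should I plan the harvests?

Get your starting length by NanoTelSeq long-read sequencing before fixing any dates. In these cells, mean HinfI fragment length overshoots the sequenced median by approximately 10 kb. At your assumed loss rate, that adds about 100 doublings to the forecast. Pulsed-field gels also miss very short telomeres, which can limit growth first.

Extract 10–20 µg of high-molecular-weight DNA from the passage you will edit. Arrange the reads in descending length and, to curb truncation bias, accept those longer than the running median telomere length plus 100 nucleotides. Put the resulting median into your formula and inspect the short end of the distribution. Simply deducting a gel offset hasn't been validated and can leave short telomeres at almost zero.

Why would the blot give so much more? The likeliest explanation is that HinfI cuts rarely in some mouse subtelomeres, so the fragments include a long piece of DNA that isn't telomeric repeat.

Build a provisional schedule from the sequenced median, and begin harvesting early in case the shortest telomeres stop the culture sooner.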